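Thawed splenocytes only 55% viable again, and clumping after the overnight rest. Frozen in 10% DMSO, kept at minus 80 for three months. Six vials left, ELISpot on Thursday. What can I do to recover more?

Storage at minus 80 is the likely cause, with DNA from dead cells causing the clumps. You can still limit further losses:

- Thaw quickly at 37°C, dilute dropwise into 10 mL warm complete medium, and spin at 300 g for 10 minutes.
- Treat with DNase I at 100 µg/mL for 15 minutes, then wash and strain at 70 µm.
- Rest for only one to two hours, since mouse splenocytes survive poorly overnight.
- Recount and plate 250,000 to 400,000 live cells per well, with ConA and unstimulated controls.

Trial one vial before Thursday if you can spare it. If viability stays below about 70%, use magnetic dead-cell removal, allowing for lost yield. Move future batches into liquid nitrogen within a few days.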